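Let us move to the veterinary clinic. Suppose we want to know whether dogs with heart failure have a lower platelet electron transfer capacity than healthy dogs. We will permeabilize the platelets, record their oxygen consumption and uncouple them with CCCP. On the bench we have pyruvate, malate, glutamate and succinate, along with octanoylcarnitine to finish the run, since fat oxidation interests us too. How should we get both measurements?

Move the octanoylcarnitine into a second chamber. It is tempting to pile in every fuel and call the last rate maximal, but in permeabilized human platelets and blood mononuclear cells, 0.5 mM octanoylcarnitine given after uncoupling can pull oxygen flux down, so capacity reads too low. Dogs may or may not share that response, but skipping the injection costs us little. We will therefore report uncoupled capacity on the other four substrates, and measure fat oxidation alongside it in coupled platelets stimulated with ADP.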